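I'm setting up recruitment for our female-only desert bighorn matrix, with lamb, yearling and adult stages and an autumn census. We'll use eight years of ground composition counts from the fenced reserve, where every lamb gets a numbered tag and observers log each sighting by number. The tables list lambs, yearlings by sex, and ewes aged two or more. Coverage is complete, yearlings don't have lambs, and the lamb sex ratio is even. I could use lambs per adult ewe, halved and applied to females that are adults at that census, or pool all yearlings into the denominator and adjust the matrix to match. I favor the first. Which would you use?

Pooling yearlings with ewes is a convention suited to surveys of unmarked sheep, often seen briefly from the air or across a canyon. Under those conditions a yearling female is hard to tell from an adult, and a young ram can pass for a ewe. A combined denominator accepts a coarser ratio in exchange for avoiding classifications that observers cannot make reliably.

Does that difficulty exist in your reserve? Every lamb is tagged and sightings are logged by number, so a yearling's age comes from its record. Even an older ewe born before tagging began would not be confused with a tagged yearling. Complete coverage removes the concern that ewes with lambs are seen more or less often than others, and the fence limits arrivals of unknown age.

Would pooling buy anything else? Yearlings contribute no lambs, so including them would make the ratio move with the size of the previous cohort. A good lamb year would depress apparent recruitment the next autumn even if adult performance stayed the same. You could adjust the matrix for that, but you would be reconstructing a distinction your tables already contain. Halving is justified by the even sex ratio.

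That leaves timing. An autumn ratio counts lambs that have already survived from birth to the census, per ewe alive at that census. Its denominator includes two-year-olds that were yearlings the previous autumn. Applying it to females that are adults at that same census, as you propose, matches this definition. In the matrix, the adult contribution is adult survival times the halved ratio, and the contribution from last autumn's yearlings is their survival into adulthood times that ratio. This gives no lambs to animals that are still yearlings, and summer lamb mortality is counted once. Any lower success among two-year-olds is already averaged into the observed adult rate, which is the resolution your three stages call for.

Use lambs per adult ewe, halved and applied just as you describe.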